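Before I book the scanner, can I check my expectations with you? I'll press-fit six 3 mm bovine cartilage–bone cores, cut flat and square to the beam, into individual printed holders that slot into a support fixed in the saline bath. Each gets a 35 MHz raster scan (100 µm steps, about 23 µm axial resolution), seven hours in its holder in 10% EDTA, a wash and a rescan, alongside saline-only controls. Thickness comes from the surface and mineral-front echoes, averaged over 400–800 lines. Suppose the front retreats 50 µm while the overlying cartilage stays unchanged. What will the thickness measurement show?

Let's draw two echoes, one where saline meets cartilage and one where soft matrix meets mineral. We calculate thickness from the delay between them. If the mineral retreats 50 µm, the pulse travels an extra 100 µm, which takes roughly 60 ns at about 1,600 m/s. If nothing retreats, the delay stays the same, as we should see in the saline controls.

Could we keep picking up the old boundary? Demineralised matrix remains there, but acoustically it is much like the cartilage above. Any leftover echo would have to rival the reflection from mineral to mislead us, which is unlikely. A graded front could weaken and broaden the deep echo, but EDTA generally works inward as a fairly distinct front, and our shift is about twice the axial resolution.

Could something else alter the delay? For cartilage roughly 1.5 mm thick, we would need about a 3% change in sound speed to imitate or cancel 50 µm. With unchanged cartilage, washed and rescanned at the same bath temperature, that is implausibly large. Repositioning matters little too, because a height offset moves both echoes together, while the holders, flat faces and averaging keep us sampling essentially the same region.

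We should therefore see the measured thickness increase by about 50 µm in the EDTA cores, with little change in the controls. The extra thickness is newly demineralised tissue now counted as cartilage, so it measures the retreat of the front. We can book the scanner.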